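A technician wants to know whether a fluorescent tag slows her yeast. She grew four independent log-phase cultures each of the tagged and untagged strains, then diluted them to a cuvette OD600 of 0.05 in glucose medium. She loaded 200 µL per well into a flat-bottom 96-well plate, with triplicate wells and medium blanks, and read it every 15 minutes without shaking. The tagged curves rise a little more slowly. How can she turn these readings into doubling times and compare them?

The calculation requires OD to follow cell number, so begin with what lies in the light path. Unshaken yeast settle onto a floor of area A, about 32 mm², and N founders lie roughly √(A/N) apart. A thousand founders are separated by nearly 200 µm. They form isolated microcolonies, and replicate curves then differ with colony position, whatever counting statistics predict. Starting near OD600 0.01 in 200 µL is the usual way to obtain a lawn instead.

Her wells started at 0.05. That supplies on the order of 100,000 cells, under 20 µm apart, or just a few cell widths. Neighbors soon merge into a continuous layer. Sparse seeding is therefore absent, and she can analyze the existing plate in the ordinary way.

1. Subtract the medium blank from each reading to obtain the signal due to cells, S.

2. Exponential growth gives N(t) = N(0) × e^(rt). Where the reader responds linearly, S is proportional to N, so ln S = constant + rt.

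3. Plot ln S against time for every well. Select the straight portion after settling, above background noise and before growth slows, using the same rule for both strains.

4. Fit a line to that portion. Its slope is the growth rate r.

5. A doubling requires e^(rT) = 2, so the doubling time is T = ln(2)/r.

6. Average the three wells belonging to each culture. They share a source, so this leaves four independent values per strain.

7. Subtract the untagged mean from the tagged mean. The standard error is √(s₁²/4 + s₂²/4), where s₁ and s₂ are the standard deviations among cultures. Use it to form a Welch 95% confidence interval.

An interval wholly above zero supports slower growth of the tagged strain under these conditions. She has no reason to change the inoculum or repeat the plate.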